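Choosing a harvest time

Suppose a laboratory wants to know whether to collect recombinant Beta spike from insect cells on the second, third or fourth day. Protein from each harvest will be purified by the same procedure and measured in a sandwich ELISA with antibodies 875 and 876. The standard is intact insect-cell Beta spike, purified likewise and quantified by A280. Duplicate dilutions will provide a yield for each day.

Calibration needs extra care when the standard and sample are different variants. This antibody pair, for instance, reports ancestral spike about fourfold low on a Beta curve, despite each antibody binding both proteins well.

Here every sample is Beta, and the standard is independently quantified Beta prepared in the same way, so the ordinary calculation applies. Fit the standard curve, interpolate the wells within its working range, and multiply by the dilution factor and pool volume. Choose the day that gives the most spike per liter of culture.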